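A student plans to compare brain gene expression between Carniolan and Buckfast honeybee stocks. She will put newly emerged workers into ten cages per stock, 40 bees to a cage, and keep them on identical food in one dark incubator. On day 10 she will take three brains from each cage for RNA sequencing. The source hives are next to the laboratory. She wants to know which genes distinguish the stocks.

**1. Do equal age and identical rearing make her groups comparable?**

They do not guarantee it. By day 8 of adult life, caged workers have split into nurse-like and forager-like states, even in darkness. Roughly ten times as many brain genes differ between these states as between gut microbiota treatments, although how state compares with breeding stock isn't established. The forager-like share also varies among cages more than chance predicts. If her Buckfast sample happens to contain more forager-like bees, that imbalance could imitate a stock difference or conceal one.

**2. How can she find out what her cages hold?**

She should sample randomly across all the cages on day 10, taking more bees than she will sequence, and collect nurses and returning pollen foragers from the source hives. She should record body and gut weights, score the hypopharyngeal glands blind, and store each brain and its matching carcass at −80°C.

To profile a bee's cuticular hydrocarbons, she soaks the gutted thorax and abdomen in hexane for ten minutes, concentrates the extract to about 100 µL, and runs gas chromatography–mass spectrometry. She then clusters the relative peak areas of caged and hive bees together, using Euclidean distances and Ward's criterion. If the caged bees divide between the two references, her samples mix states. Some intermediates are expected. Lower average weights and more degenerated glands in the forager-like group support the labels.

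**3. What should she do if both states appear?**

The first thing to try is classifying bees before choosing brains, then sequencing the same mix of states from each stock. The classification works, but it isn't established that balancing improves the comparison. Balancing also takes extra bees, and if stock itself affects state, it removes part of the real stock difference. She should therefore record each stock's forager-like share and begin with a small balanced set, keeping the other brains frozen.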